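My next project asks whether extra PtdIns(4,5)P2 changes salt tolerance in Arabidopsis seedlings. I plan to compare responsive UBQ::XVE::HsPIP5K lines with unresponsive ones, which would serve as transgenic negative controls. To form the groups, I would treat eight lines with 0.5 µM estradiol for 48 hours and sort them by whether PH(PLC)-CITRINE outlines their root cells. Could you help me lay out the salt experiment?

The grouping matters more than the plate layout, because your negative controls could include your most active lines. Induced HsPIP5K causes a massive PtdInsP-to-PtdInsP2 shift in seedlings without drawing PH(PLC) out of the root cytosol. Mislabeled controls could then hide a real effect on salt tolerance.

First, assay all eight lines with and without estradiol, in triplicate, putting three six-day-old seedlings in each tube. Add 10 µCi of ³²P-orthophosphate per tube and leave for about 20 hours. Run the extracted lipids on thin-layer chromatography plates and quantify PtdInsP and PtdInsP2 on a phosphorimager.

Next, call a line responsive if it shifts clearly relative to its mock, and accept it as a negative control only if its lipids stay unchanged. If you want a supporting picture, use PH(FAPP1)-CITRINE, a PtdIns4P sensor that comes off the root plasma membrane upon induction, but treat it as qualitative.

Finally, grow the groups defined by their lipids with and without salt, each with estradiol and mock, and test whether induction alters the salt response specifically in the responsive group.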